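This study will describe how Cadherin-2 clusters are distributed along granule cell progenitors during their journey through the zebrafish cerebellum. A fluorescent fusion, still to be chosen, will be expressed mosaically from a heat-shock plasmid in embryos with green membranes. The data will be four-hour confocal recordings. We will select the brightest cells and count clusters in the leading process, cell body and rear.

Selecting the brightest cells means selecting the highest doses of added cadherin. At high levels, an ectodomain-deleted form with an intact tail prevents chain entry, and sparse evidence suggests that tagged full-length protein causes arrest. We will therefore use the tolerated form, which lacks EC2–EC4 and carries mCherry instead of the tail. Both deletions are included because neither is known to be sufficient.

The first analysis will test migration after induction around its onset. Within each embryo, we will compare bright and non-expressing cells for departure, chain formation and direction. Dominant-negative embryos will provide the disrupted reference. Speed and elongation will not count as proof, since both persist in cells wandering without Cadherin-2. If bright cells fail, we will try weaker expression and repeat the test.

We will separately verify colocalization and co-immunoprecipitation with differently tagged full-length protein, and identify surface clusters from the membrane channel. Counts will be attributed to the reporter, whose match to native distribution is unestablished. Counting will begin only after the migration test is passed.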